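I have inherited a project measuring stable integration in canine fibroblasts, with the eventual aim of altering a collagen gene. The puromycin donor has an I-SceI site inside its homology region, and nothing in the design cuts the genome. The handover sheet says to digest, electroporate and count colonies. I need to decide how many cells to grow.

I shouldn't assume that digestion helps. In electroporated human fibrosarcoma cells, a donor delivered circular and cleaved inside gives roughly triple the colonies and better targeting. That may not hold for dog cells, since linearization often helps elsewhere. I'll therefore pilot digested donor, circular donor plus nuclear I-SceI, and circular donor alone, all at equal total DNA. For each, I'll divide colonies by the product of cells plated and plating efficiency, then size my cultures accordingly. I'll also keep the edit about 1 kb from the cut, since closer changes risk being lost.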